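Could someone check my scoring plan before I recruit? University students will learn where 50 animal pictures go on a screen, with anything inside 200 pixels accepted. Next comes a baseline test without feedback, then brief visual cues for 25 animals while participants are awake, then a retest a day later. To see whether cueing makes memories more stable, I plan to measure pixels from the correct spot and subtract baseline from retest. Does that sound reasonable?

Add the distance between each animal's baseline and retest placements, and make that your main outcome.

With this sort of training, people go back to their own mistakes. Roughly 75 percent of next-day responses land closer to the person's baseline response than to the correct spot. Your subtraction only tracks whether an answer gets nearer to or farther from the target. Suppose the otter starts 60 pixels to the right of its target and then moves 25 pixels upward. Its error becomes 65, so you register 5 pixels of a 25-pixel move. A cue that prevented the whole move would get very little credit.

Here is the full procedure.

1. Commit to the primary outcome before looking at any condition differences.
2. Log x and y for every response, because distances alone cannot be turned back into positions.
3. Set aside wild baseline guesses, using one rule for all animals. Staying near a random click tells you little about the trained memory.
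4. Divide the remaining animals into cued and uncued sets with similar baseline errors.
5. With baseline at (x₁, y₁) and retest at (x₂, y₂), compute drift = √[(x₂ − x₁)² + (y₂ − y₁)²].
6. With the target at (x₀, y₀), compute error = √[(x₂ − x₀)² + (y₂ − y₀)²].
7. Average each score by participant and condition, and make a paired comparison for each.

Cues like yours can lower drift without measurably lowering error. If you get that outcome, describe the cued answers as more stable, with no detected improvement in accuracy. Avoid claiming that the original learning was preserved, since whether the repeated offset comes from training or from learning one's baseline answer remains untested.

An otter can stay faithfully in the wrong place, so publish both scores and answer your stability question with drift.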